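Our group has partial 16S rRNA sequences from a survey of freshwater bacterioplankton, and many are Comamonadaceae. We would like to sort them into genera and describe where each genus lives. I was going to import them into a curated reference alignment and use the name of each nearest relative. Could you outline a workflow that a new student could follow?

Have the student verify the reference groups before borrowing their names. Among such close relatives, a slightly faulty alignment can join unrelated lineages, and holding it fixed passes the mistake to your survey. Lhab-A2, for instance, seems to combine *Limnohabitans* with a *Polaromonas*-related lineage.

1. Collect references covering each plausible tribe, plus near-complete sequences of cultured strains from every bordering genus. Missing genera leave misplacements invisible.
2. Remove gap characters and make one new MAFFT alignment of references and survey sequences. This matters more than the choice of tree program.
3. Estimate likelihood and Bayesian trees under a model chosen from the data. Repeat using the old alignment, and using only your sequenced region.
4. Retain clades supported at both lengths in the new alignment. Wherever a tribe breaks apart, note which piece contains your sequences.
5. Assign genera where stable placement agrees with any diagnostic probe sites covered. Report everything else, including Lhab-A4, by family and database label.

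Describe habitats last, since the two Lhab-A2 lineages can share a lake. Any analysis that stops at family level will seldom need this work.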